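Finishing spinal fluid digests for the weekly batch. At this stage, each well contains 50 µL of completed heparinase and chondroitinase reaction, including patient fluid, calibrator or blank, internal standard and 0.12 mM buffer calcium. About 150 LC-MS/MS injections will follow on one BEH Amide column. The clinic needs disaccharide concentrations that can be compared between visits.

1. Pipette 2.6 µL of 50 mM EDTA into each finished reaction, giving about 2.5 mM, an excess over calcium. Otherwise the column reportedly deteriorates rapidly, letting isomers overlap and inflate results.
2. Seal and hold at 95 °C for 10 minutes. Heating inactivates enzymes but leaves calcium, so it cannot replace step 1.
3. Spin down and ultrafilter with 30 kDa regenerated cellulose. Polypropylene and polyethersulfone filters may contribute polymer peaks.
4. Dilute 1:1 with acetonitrile and check a control's resolution throughout, since only one laboratory's observation supports this protection.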